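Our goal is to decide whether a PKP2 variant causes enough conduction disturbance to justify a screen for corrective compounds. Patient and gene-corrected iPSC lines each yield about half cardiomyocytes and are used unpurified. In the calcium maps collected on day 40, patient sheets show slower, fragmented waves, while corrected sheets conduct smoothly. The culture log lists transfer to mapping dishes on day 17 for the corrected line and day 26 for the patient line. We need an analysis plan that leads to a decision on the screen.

The decision will wait for a repeat in which both lines are replated on the same early day. Although the existing sheets were equally old at mapping, only the patient cells were dissociated after about day 20, when unpurified cardiomyocytes can lose much of their capacity to form a connected layer again. That alone could produce the apparent disease phenotype. Statistical adjustment cannot help, because genotype and transfer day coincide completely.

1. Replate independent differentiations of both lines on day 15, after coordinated beating begins. The usable window is days 12-18. Reserve undissociated wells from every batch.
2. Release the cells with approximately 5 minutes of TrypLE at 37°C, and seed them on Matrigel in RPMI/B27 supplemented with 10 µM Y-27632.
3. Culture them in those dishes for 25 days and map on day 40. Never shorten recovery below 10 days.
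4. Record capture and wavefront continuity at 60 and 100 bpm. Corrected sheets must follow 1:1 without breaks for the batch to count. Retain patient failures as possible outcomes.
5. From the 100 bpm movies, extract traces from two equal regions separated by at least 10 mm along the wave's route. Align the first peaks and correlate the traces. Flag values below 0.8, after calibrating that threshold for noise in the controls.
6. Examine pixel amplitude maps for isolated islands, and compare velocity and maximum capture rate with each line's undissociated day 40 wells. Connexin 43 staining cannot replace these checks.
7. Replate additional wells of each line on days 14, 18 and 24 for mapping on day 40, since the boundary is approximate and has been examined in few lines.

We will proceed with the screen if the patient deficit recurs across batches after matched early replating, particularly if undissociated wells also show it. If it appears only after late transfer, the current maps will not justify the screen.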